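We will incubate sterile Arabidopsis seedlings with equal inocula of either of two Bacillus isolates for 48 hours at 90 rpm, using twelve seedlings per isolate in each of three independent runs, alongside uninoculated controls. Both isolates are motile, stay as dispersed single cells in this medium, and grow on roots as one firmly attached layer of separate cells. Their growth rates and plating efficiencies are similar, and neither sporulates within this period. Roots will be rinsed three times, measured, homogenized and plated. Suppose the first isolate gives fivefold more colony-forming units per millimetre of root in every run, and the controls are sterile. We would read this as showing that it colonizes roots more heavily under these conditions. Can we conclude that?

I need to know whether five times as many colonies could arise without more bacteria on the root. With Bacillus, my first concern is that a chain or clump gives only one colony. Here both isolates stay dispersed in the medium and grow as separate cells in a single layer on the root, so neither has chains or a thick biofilm to be undercounted. Neither sporulates, and similar plating efficiencies remove a difference in how readily a viable cell forms a colony.

Next I consider the rinses. They could strip a loosely held isolate and exaggerate the difference, but both are firmly attached. Could swimming cells carry over instead? If each rinse leaves even a few percent of the previous liquid, three rinses dilute those cells by tens of thousands, and similar growth rates give me no reason for one isolate to dominate that residue.

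Recovery is the next step. Firm attachment would worry me if the count relied on washing cells off, but the whole root is homogenized and plated. With the same exposed, single-layer arrangement in both isolates, I have no basis for a fivefold difference in recovery.

Then I check the denominator. Root length is measured, so longer roots do not simply earn higher scores. An isolate might alter root hairs or thickness and gain more surface, but that would help explain a greater load per millimetre without making it false. Better motility or attachment would likewise be a mechanism of colonization.

Finally, seedlings within a run may not be independent, but the difference recurs in all three independent runs, with equal inocula and sterile controls.

I would go ahead as planned and, given that result, conclude that the first isolate colonizes roots more heavily under these conditions, at about fivefold more culturable cells per millimetre after 48 hours.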